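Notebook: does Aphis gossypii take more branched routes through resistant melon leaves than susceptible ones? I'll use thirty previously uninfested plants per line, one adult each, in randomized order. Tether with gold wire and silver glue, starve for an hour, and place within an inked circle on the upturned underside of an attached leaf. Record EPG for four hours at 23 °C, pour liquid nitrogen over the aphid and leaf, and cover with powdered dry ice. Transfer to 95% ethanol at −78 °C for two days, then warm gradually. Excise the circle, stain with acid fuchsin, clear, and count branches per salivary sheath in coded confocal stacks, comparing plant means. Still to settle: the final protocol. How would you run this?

A salivary sheath persists after the stylets withdraw, so the first concern is whether the tracks belong to the recorded aphid. Previously uninfested plants, one adult and a marked area largely settle that. An aphid may probe outside the circle, but the outcome is branches per recovered sheath, which does not require finding every track. Tethering, starvation and leaf inversion can alter behavior, although they are matched between lines and are reasonable conditions for this comparison.

Preservation also looks sound. Liquid nitrogen stops probing almost immediately, dry ice prevents thawing, and cold ethanol replaces ice while fixing the tissue and beginning pigment extraction. Acid fuchsin stains the proteinaceous sheath. Resistant tissue could have more autofluorescent wall deposits, but clearing and three-dimensional imaging should allow continuous tracks to be distinguished from cell outlines, and true forks from overlapping sheaths.

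The more substantial issue is that an average sheath may represent a different kind of probe on each line. On susceptible melon, an aphid may make a few deep penetrations and then settle in the phloem. On resistant melon, it may abandon many probes in the outer cell layers, leaving short sheaths with little opportunity to branch. Those could lower the plant mean even if the deeper routes are more branched. Equal recording time does not equalize distance traveled, so a real difference could be hidden or reversed. The stacks already contain the information needed to check this, and the EPG traces will independently show whether early withdrawal is more common.

The bench protocol should be run as written, with one addition to scoring: trace each sheath's main path length, and report branching at comparable lengths alongside the planned plant means. Confidence in the preparation is fairly high. Whether short probes will materially shift the result is less certain, but this measurement would distinguish less branching from earlier abandonment.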